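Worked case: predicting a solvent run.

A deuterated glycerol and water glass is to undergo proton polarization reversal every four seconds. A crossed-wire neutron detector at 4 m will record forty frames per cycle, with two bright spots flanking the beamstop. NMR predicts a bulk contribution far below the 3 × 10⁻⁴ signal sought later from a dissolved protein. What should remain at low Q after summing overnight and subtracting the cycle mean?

It is tempting to answer "noise". But the measurement is repeated on a fixed schedule, and summing suppresses only what fails to repeat. Whatever the apparatus does on that schedule is preserved.

Here the detector may supply a modulation, probably from its readout, of around 7 × 10⁻⁴ per pixel. The phase differs between rows, so diffuse scattering should largely cancel it, whereas the two spots spread theirs along the wires. Be prepared for an oscillation that grows toward low Q, with a size and sign that must be measured. With protein present, it would be misread as polarization contrast.

The solvent run is therefore the correction. Minimize the spots first, and never use them as frame normalizers. Record solvent and protein with identical microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. On a common scale, remove each cycle mean, then subtract the solvent's residual from the protein's at every Q.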